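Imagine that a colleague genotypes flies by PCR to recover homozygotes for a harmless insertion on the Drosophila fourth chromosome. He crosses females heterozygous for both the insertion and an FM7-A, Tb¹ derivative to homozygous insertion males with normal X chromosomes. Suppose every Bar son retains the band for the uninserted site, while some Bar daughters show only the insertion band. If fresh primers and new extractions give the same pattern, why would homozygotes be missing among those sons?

Repeating the PCR cannot help, because this pattern points to males dying before collection. A hidden X;4 translocation occurs in FM7-A, Tb¹, and its derivatives should be treated as translocated too. Bar marks the large piece, while the X tip and rDNA travel on an unmarked fourth.

The reason such males die is known: without that fourth, they lack essential X-tip genes. Every survivor therefore carries it, and it supplies the uninserted band. Daughters have a complete paternal X and can survive without it, though possibly less well.

His PCR does not show the rearrangement directly. If switching would be costly, he can cross balancer females to ci gvl ey sv males, backcross balancer daughters to such males, and score about 50 balancer sons. If none show the markers but some balancer sisters do, he should assume the translocation. If roughly half do, he should look for another cause.

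Otherwise, he should stop screening and try another X balancer, replacing the fourth chromosomes with ones from the insertion stock.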